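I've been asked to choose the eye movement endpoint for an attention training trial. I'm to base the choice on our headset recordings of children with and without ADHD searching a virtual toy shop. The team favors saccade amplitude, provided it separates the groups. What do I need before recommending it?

Unequal sample loss can leave a saccade difference inconclusive after adjustment, even when most recordings lose about 1% or less and all pass exclusion. So I'll compare the groups' loss first. If it differs, even because of ADHD itself, I'll report amplitude ~ group alongside amplitude ~ group + percent invalid samples, with confidence intervals. Nobody has established which is more accurate, and a weakened effect wouldn't prove an artifact. If the estimate and interval barely move, I'll back amplitude. If the difference fades, I'll tell the team it is too entangled with tracking quality to justify the endpoint alone.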